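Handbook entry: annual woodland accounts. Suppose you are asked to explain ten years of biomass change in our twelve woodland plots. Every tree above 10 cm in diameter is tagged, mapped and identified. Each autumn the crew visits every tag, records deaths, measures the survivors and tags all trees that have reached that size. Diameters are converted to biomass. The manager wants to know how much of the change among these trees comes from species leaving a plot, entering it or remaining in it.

Partition the annual records directly. A sampling baseline, such as a comparison between random halves of one catch, is needed when species can be present but escape collection. Here every qualifying tree is accounted for each year, so a species that drops off the list has left the population being described.

1. Sum biomass by species for each plot and year, using all the trees. The full inventory is the quantity the manager cares about, and dividing it would create absences that do not exist.

2. For each pair of years, classify species as earlier only, later only or shared. These groups cover every species once, so their contributions will add up to the total change.

3. Calculate loss as minus the earlier biomass of the earlier-only species, and gain as the later biomass of the later-only species. Each is valued in the year when it was present.

4. Calculate the shared term as later minus earlier biomass, summed over shared species. This captures growth, deaths and recruitment within species that remain.

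5. Calculate the richness part of loss as minus the number of species lost times the earlier mean biomass per species. For gain, multiply the number gained by the later mean. These terms show what the change would be if the species involved were of average biomass.

6. Subtract each richness part from its loss or gain to obtain the identity part. This shows whether the departing or arriving species held unusually much or little biomass.

7. Express all terms per hectare and plot them against years since the first inventory. A common starting point makes their accumulation easy to follow.

Report the components as calculated, describing losses and gains as changes in the species represented by trees above 10 cm in each plot.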